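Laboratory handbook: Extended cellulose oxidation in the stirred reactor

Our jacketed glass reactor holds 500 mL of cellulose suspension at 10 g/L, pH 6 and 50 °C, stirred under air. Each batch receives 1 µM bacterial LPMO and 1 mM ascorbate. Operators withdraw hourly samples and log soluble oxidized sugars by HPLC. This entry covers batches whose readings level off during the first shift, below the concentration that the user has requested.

Do not automatically recharge both reagents. Usable ascorbate can survive hours of warm stirring and outlast the enzyme.

1. Confirm that two readings about two hours apart agree, because a slow batch may still be producing.
2. Divide the product concentration by the initial ascorbate concentration. One cleavage uses roughly one ascorbate, so values near one indicate exhaustion, while 0.2–0.5 leaves room for a reserve. This is only a guide, because it omits side reactions and oxidized sites on the solid.
3. Withdraw five equal portions with the stirrer running, so that each contains the same amount of cellulose.
4. Leave one untouched. Give the others enzyme only, ascorbate only, enzyme with ascorbate, and cellulose with ascorbate, all at the starting doses. The enzyme-only portion matters most, because it reveals whether the batch can still support catalysis. Use copper-loaded enzyme cleared of excess copper, since the free metal accelerates ascorbate oxidation.
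5. Shake the portions under air at 50 °C for about 20 hours to let differences develop.
6. Filter, digest the filtrates with endoglucanase, and measure oxidized dimers and trimers. Digestion simplifies the mixture for quantification.
7. Correct for added volume and subtract the untouched control, so that only new product is counted. Recovery with enzyme only, and none in the portions without new enzyme, identifies inactivation.
8. In that event, charge the reactor with enzyme alone, unless enzyme with ascorbate performed better. Surplus ascorbate can reduce the final yield, probably by generating peroxide that damages the fresh charge.
9. Repeat the check before any later charge, because the reductant will eventually run out.

This behavior is established for few enzymes, and aeration differs between vessels, so keep sampling the reactor to confirm recovery.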